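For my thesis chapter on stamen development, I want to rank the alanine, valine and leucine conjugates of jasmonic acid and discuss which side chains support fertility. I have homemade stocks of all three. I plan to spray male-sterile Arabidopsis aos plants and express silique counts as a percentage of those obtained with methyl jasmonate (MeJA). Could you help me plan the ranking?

Before ranking anything, add a group given the isoleucine conjugate, JA-Ile, by the same route and with the same vehicle, dose and schedule as your candidates. Although JA-Ile is the active hormone, homemade sprays of it leave aos essentially sterile, even with the compound and its metabolites present in whole flowers. MeJA rescues reliably, so your percentages could put an active conjugate at zero. Compare JA-Ile with MeJA, housing the volatile MeJA treatment separately. If JA-Ile reproducibly restores siliques, rank the conjugates under those conditions. Otherwise, enter each negative in the chapter as inconclusive and leave it unranked.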